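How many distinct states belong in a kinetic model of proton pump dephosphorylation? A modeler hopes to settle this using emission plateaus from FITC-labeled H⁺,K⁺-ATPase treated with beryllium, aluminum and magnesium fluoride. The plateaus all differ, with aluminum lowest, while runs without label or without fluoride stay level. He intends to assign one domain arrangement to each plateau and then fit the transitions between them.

Write fluorescence relative to baseline as F/F₀ = C × Q, where C reflects conformation and Q nonspecific quenching. The ratio gives C only when Q ≈ 1.

Aluminum fluoride can apparently push Q far below 1, leaving two unknowns. Omitting fluoride restores Q to 1, and omitting label removes F, so neither control measures it. Free dye may have a different Q.

That plateau therefore cannot justify another state, which needs structural evidence. Assign the beryllium and magnesium states by comparing 100 × (F/F₀ − 1) against true E2P, formed with 5 mM MgCl₂ and 5 mM phosphate.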